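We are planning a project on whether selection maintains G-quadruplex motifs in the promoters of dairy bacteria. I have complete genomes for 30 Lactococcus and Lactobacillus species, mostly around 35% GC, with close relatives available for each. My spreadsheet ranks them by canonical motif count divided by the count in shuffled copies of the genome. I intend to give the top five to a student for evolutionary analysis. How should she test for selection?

High ratios like those atop your ranking often arise when an AT-rich genome contains G-rich tracts a kilobase or longer. The tracts produce motifs by chance, while whole-genome shuffling disperses them and shrinks your denominator. Your top five may simply be the patchiest genomes, so redo the ranking first.

Generate about 1,000 versions of each genome, shuffling within fixed 1-kb windows while retaining dinucleotides and window order. Scan both strands, and rank by log2((observed + 0.5)/(local mean + 0.5)). Calculate p as (1 + versions with at least the real count)/(1 + versions). Check the leaders with 200-bp windows and with recurring motif sequences counted once. Expect many apparent excesses to disappear, although that does not rule out function.

Even a surviving excess does not demonstrate selection. Have your student align orthologous promoters from close relatives, then compare how often guanine runs stay intact inside motifs with how often other guanine runs do in those same promoters. Better retention inside motifs would support selection. Finding shared motifs is insufficient, because relatives also inherit the surrounding G-rich sequence.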